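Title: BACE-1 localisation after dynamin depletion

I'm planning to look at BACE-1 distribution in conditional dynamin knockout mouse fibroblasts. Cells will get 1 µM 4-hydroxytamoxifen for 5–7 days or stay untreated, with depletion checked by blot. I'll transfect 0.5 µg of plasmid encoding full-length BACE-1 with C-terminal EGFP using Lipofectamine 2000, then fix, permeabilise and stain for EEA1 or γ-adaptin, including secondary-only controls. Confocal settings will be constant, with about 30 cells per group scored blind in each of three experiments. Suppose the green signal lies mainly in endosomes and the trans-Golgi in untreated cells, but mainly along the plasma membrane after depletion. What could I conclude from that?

BACE-1 normally travels through the secretory pathway to the cell surface, is internalised through a dileucine signal in its cytoplasmic tail, and cycles through endosomes and the trans-Golgi network. Blocking internalisation should therefore strand it at the plasma membrane.

The main question is whether the tagged, overexpressed protein reports that route faithfully. EGFP sits close to the sorting signal, and excess protein could saturate its adaptors. However, either defect, if large enough to cause surface accumulation, would also do so in untreated cells. There the same construct reaches the expected compartments, showing that sorting is substantially intact. The tag may alter recycling rates, but it is unlikely to create a dynamin dependence that the native protein lacks. Comparing cells of similar total fluorescence would cover any difference in expression between groups.

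Only the depleted cells receive 4-hydroxytamoxifen, which can disturb endosomes and lysosomes at high concentrations. At 1 µM, a routine induction dose, such effects should be small, and they would be more likely to enlarge intracellular vesicles than to move most of the signal to the surface.

The result would support the conclusion that BACE-1 needs dynamin to maintain its endosomal and trans-Golgi distribution in these fibroblasts, and accumulates at the plasma membrane without it, most likely because endocytosis fails. The direct observation concerns BACE-1–EGFP, but the native protein probably behaves similarly. The images would not by themselves measure internalisation rate or show a change in APP cleavage.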